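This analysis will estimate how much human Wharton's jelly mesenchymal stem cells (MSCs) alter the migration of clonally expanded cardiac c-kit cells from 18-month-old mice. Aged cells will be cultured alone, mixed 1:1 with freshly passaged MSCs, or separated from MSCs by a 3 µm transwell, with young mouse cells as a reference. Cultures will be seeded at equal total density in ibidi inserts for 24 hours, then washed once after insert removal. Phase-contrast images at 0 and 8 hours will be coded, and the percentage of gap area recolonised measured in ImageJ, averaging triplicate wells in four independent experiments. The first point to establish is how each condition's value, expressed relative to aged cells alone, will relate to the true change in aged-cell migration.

Dividing by the aged-only value isolates a change in migration only if the same kind of cell fills the gap in both wells. That holds for the transwell, since few MSCs should cross 3 µm pores and reach the monolayer. In the mixture, half the seeded cells are MSCs, which are motile, spread widely and cannot reliably be distinguished by phase contrast. Their coverage enters the numerator alone and does not cancel.

This error could equal the whole effect. As an illustration, if aged cells alone cover 20% of the gap and MSCs alone cover 60%, a mixture might cover roughly 40%, an apparent doubling without any aged cell moving faster. Equal total density also halves the aged cells at the edge. Proliferation is a smaller concern, because eight hours allows little division.

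The transwell ratio should therefore approximate the true response to secreted factors, provided starting confluence matches, and the young-cell ratio remains a reasonable reference. The mixed ratio measures combined closure and will probably overstate any benefit, even showing one where none exists. Measuring aged-cell migration there requires labelling those cells in every condition and tracking their displacement. An MSC-only well would help interpretation but cannot supply a simple subtraction.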